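A forest score of 40 on a consensus land cover map can mean partial forest, or source maps that disagree. Disagreement spreads the score across classes, so a species living in poorly mapped country can seem to favour habitat edges.

Similarly, the volume a yeast daughter gains before committing to division reflects growth rate as well as waiting time. Slow growers gain little and seem to have lost a brake on division. Both numbers carry a second influence that passes for the first.

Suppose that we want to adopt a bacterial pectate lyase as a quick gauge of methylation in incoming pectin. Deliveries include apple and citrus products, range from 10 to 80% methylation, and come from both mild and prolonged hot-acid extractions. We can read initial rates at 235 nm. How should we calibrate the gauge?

These samples have different histories, and a one-variable calibration will assign every consequence of those histories to that variable. Hot acid shortens pectin, making chain length the counterpart of map disagreement or growth rate. Several lyases are faster on shorter products, although the link is correlational. Where the calibration rises with methylation, degraded deliveries could read too high.

Length can predict rate more strongly than methylation, so measure both in about fifteen pectins, using size-exclusion chromatography and methanol released per galacturonic acid. Check that they aren't strongly correlated, then regress rate on standardised size, methylation and methylation squared. Also assay three equally long pectins from 0.01 to 2 mg/mL. Methylation often affects Km much more than Vmax, so the calibration may flatten or invert with concentration. Adopt the gauge only at a concentration where the size-adjusted rate rises or falls steadily with methylation, and if size matters, measure it in each delivery and correct the reading.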